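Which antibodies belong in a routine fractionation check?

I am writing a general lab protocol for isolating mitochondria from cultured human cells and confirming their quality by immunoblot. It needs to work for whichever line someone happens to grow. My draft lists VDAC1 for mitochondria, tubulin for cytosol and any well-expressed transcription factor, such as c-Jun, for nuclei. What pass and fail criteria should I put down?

Change the nuclear marker to histone H3 before setting any criteria. Some human cells, HepG2 among them, carry c-Jun and Jun-D in their mitochondria, so your draft would fail good preparations. CREB, STAT3, RelA, MEF2D, estrogen receptor beta and the glucocorticoid receptor have been reported there as well.

Specify equal loading of about 15–20 µg per fraction, and write three rules.

1. A blot is valid only when the nuclear fraction shows strong H3.
2. Mitochondria pass when VDAC1 is enriched, tubulin is weak, and prolonged exposure reveals little or no H3. A Jun band does not overturn this.
3. Distinct H3 in the mitochondrial fraction means repeating the slow spin or breaking the cells more gently.

Do not offer an allowable percentage of c-Jun as an alternative. Its mitochondrial share is not established and may vary with cell type. Anyone wanting another marker should validate it against H3 in their own line. Finally, state that passing says nothing about endoplasmic reticulum or other organelles in the pellet.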